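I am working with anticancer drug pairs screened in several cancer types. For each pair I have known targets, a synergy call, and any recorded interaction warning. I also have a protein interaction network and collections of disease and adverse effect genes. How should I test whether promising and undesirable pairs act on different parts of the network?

These data arise by joining cell screens, which supply synergy calls, to drug databases, which supply targets and mostly generic warnings. Contrasting synergistic, unflagged pairs with antagonistic, flagged pairs therefore confounds synergy with safety.

On raw shortest-path separation, expect the unflagged synergistic group to be closer to disease genes and also to toxicity genes. Reading proximity as hazard would mislead you. More numerous or more central targets might explain this, but that is untested. Check with unrelated gene sets and random targets matched for number and degree, without assuming that correction flips the result.

For the main analysis, normalize the adjacency matrix of STRING edges above 400 to obtain W. Give a pair's targets equal weight in p₀, and repeat p ← 0.5Wp + 0.5p₀ until stable. Submit non-seed genes above the probability curve's elbow to positive-tailed preranked enrichment, using sets of 5–500 genes.

Within each cancer, compare normalized scores by rank-sum tests in both directions. Promising pairs should show more disease enrichment, and undesirable pairs more general toxicity and liver injury enrichment. Cardiotoxicity and neurotoxicity may keep the wrong direction.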